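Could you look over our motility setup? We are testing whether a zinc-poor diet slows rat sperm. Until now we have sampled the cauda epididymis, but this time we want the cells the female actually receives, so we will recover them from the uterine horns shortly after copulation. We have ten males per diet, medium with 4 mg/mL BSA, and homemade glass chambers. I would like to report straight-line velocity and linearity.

The standard approach trusts albumin to keep sperm off the glass, but that protection can fail after ejaculation. Most freshly ejaculated mouse sperm become anchored by the head even with BSA present. Their tails still beat, so software can read them as slow swimmers, and a diet that alters adhesion would seem to alter speed. This is not established for rats, so check yours first.

Dip warm, clean slides and coverslips in molten 0.5–1% agarose in water, then drain and dry them. Assemble them film inward with spacers of about 100 µm, rehydrate with 37°C medium, and drain again.

Most importantly, load one fresh uterine sample into both coated and plain chambers. Your cauda samples cannot answer this question. Count motile cells that are free, briefly tethered or permanently tethered. You want no more than about a tenth attached, with tails beating normally. Failing that, look for bare patches or switch to poly-HEMA.

Then record at a short, constant delay after mating and recovery, measure unattached tracks, and report attachment per male. If attachment differs between diets, see whether restoring the excluded tracks changes your answer.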